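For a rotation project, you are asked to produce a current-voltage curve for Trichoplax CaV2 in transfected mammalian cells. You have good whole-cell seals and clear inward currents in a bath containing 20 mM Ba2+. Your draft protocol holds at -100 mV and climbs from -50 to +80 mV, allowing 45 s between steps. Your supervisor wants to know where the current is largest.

Ba2+ currents through this channel dwindle from pulse to pulse, even with minute-long rests at -100 mV.

**How would this affect your curve?** Later, more positive steps would read too small, probably shifting the apparent peak negative.

**What should you change?** Insert 50 ms at -200 mV immediately before every test step. This stops the loss, although nobody knows why.

**How would you confirm that it worked?** Repeat a +10 mV step with and without that prepulse, monitoring leak. Peak amplitude should stay level across pulses when the prepulse is included.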